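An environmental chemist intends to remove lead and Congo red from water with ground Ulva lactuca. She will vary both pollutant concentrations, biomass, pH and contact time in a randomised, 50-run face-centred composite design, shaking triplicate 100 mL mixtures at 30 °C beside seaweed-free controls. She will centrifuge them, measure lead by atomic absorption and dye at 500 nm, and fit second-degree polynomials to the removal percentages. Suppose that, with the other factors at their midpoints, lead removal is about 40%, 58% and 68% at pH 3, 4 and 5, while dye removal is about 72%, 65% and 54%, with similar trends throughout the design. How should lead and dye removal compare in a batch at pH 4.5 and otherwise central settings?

A second-degree response surface relies on a smooth response with modest curvature. Sorption can violate this when removal plateaus near 100% or rises across a sharp pH edge. Here, however, both responses lie well away from their limits and change gradually: lead gains 18 and then 10 points, while dye loses 7 and then 11, with similar trends elsewhere. Straight-line interpolation at pH 4.5 gives 63% for lead and 59.5% for dye, while quadratics through the three points give 64% and 60%. The choice of shape thus moves the estimates by about one point, too little to reverse their order.

Measuring dye at a single wavelength assumes that it stays dissolved and keeps the same spectrum. Congo red turns from red to blue between roughly pH 5 and 3, and acid or lead can promote its aggregation, so lost absorbance at 500 nm need not mean uptake by seaweed. This could be substantial at pH 3, but the colour change is much smaller at pH 4.5 to 5, and matched seaweed-free controls reveal both colour change and precipitation. Since the biomass can shift pH, reading supernatants and standards at a common pH keeps that comparison sound. Any remaining acid colour error would tend to overstate dye removal, so correcting it would not put dye ahead of lead. Lead hydroxide precipitation is negligible in this pH range.

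At pH 4.5 and otherwise central settings, lead removal should be about 64% and dye removal about 60%. The curves cross near pH 4.3, leaving lead ahead by roughly four percentage points.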